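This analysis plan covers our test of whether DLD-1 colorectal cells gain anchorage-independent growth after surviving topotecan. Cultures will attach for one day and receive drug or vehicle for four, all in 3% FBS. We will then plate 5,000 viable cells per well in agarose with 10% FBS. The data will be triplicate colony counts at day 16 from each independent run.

The vehicle cells will have spent five days in 3% FBS, which could suppress their colony formation regardless of the serum in the agarose. Because the generality of this effect is unknown, we will measure it by adding vehicle and topotecan arms precultured entirely in 10% FBS.

We will first compare the two vehicle arms. We will then report topotecan minus vehicle efficiency, defined as colonies per viable cell plated, separately for each preculture. An increase in both will support a general gain. Exceeding only a suppressed 3% baseline will be reported as possible preservation or restoration of existing capacity.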